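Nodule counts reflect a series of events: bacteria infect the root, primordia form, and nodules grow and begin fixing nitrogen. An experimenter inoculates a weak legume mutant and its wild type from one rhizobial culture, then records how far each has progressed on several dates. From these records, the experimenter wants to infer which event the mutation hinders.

As an illustration, since the real mechanism is unknown, suppose initiation is punctual whenever gene activity g times partner compatibility c exceeds a threshold. Wild type has enough g to pass with either a middling or an excellent partner. A weak mutant may pass only with the excellent one, exposing its later defects. The apparent stage of failure then depends on c, which replication never varies. So inoculate both genotypes with the usual strain and a highly compatible one at equal density, and compare their stage-by-stage differences. Ascribe shared defects to the allele, and call changing ones strain-dependent.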